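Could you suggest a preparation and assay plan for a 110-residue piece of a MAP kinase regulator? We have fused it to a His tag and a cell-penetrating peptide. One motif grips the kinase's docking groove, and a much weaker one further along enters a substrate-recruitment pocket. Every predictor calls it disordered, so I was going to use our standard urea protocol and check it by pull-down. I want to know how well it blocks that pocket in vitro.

Leave out the urea. Even without a predicted domain, local structure may hold the motifs in position to bind together, and it may not recover on dialysis. Your pull-down could look fine on the strength of the docking motif alone.

Lyse cold with lysozyme and purify on nickel resin in 50 mM phosphate, pH 8, with 300 mM NaCl. Use 10, 20 and 250 mM imidazole for lysis, washing and elution. Avoid denaturants and heat through to storage. Make a weak-motif deletion and an inactive-anchor mutant the same way.

Next, test the pocket itself by fluorescence polarization. Determine the affinity of a pocket-specific probe for each kinase batch, titrate in your fusion, and fit its competition constant. Compare this with the overall dissociation constant from a wash-free assay. If the motifs cooperate, the two should be close, and the deletion should bind more weakly. Competition that is many times weaker suggests an anchored fusion that leaves the pocket mostly open.

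The evidence for this damage is narrow, so your fusion may differ. If urea proves necessary, confirm intact mass and compare the product with a small native batch by competition.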